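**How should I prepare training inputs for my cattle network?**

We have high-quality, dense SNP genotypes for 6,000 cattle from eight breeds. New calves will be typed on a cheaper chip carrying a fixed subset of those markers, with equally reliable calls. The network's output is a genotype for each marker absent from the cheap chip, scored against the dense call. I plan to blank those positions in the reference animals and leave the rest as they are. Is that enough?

Yes, hide exactly the markers that the cheap chip lacks, so that training inputs resemble what the calves will supply. Blank a few additional calls at that chip's usual failure rate. One-hot encode 0, 1, 2 and missing, and minimize cross-entropy at hidden positions whose true genotypes you know.

Masking alone becomes a weak choice when a contrastive encoder must learn population structure by matching two views of one animal. There, it may succeed simply by recognizing that animal's exact remaining calls, and unflagged one-allele changes generalize much better.

Your network is scored on the hidden genotypes themselves. It has no view-matching task to shortcut, and reliable neighboring calls are precisely the evidence it should use, because linked markers are inherited together. Changing those calls at high rates would damage that evidence.

Go ahead with ordinary imputation training. Set aside animals whose relationship to the reference herd resembles that of future calves, reduce them to the cheap panel, and correlate predicted with true dosages. Report this by breed and allele frequency, since overall agreement can conceal poor recovery of rare alleles.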